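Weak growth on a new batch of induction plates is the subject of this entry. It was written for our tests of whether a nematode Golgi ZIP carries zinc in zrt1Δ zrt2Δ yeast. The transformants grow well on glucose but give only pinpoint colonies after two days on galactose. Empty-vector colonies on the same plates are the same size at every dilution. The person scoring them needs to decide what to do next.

1. Compare with the vector first. When an ER/Golgi ZIP strain falls behind its control upon induction, excess cytosolic zinc is a candidate, and TPEN rescue is the appropriate test. Here, cells without the ZIP are equally slow, so the transporter cannot explain the shared problem. Proceed with routine medium troubleshooting.
2. Incubate at 30 °C for another two or three days. Yeast commonly grow more slowly on galactose, and pinpoint colonies are too small to compare reliably.
3. Check the batch record for 2% galactose, the correct dropout mix and the intended nitrogen base. A preparation error affects both strains, and this host copes poorly with accidentally zinc-free medium.
4. Pregrow fresh cultures in selective raffinose medium. Cells taken straight from glucose lag while repression lifts.
5. Respot equal cell densities on fresh plates, alongside a trusted batch if one is available. This separates a bad batch from a slow host.
6. Assess the ZIP only once the vector grows properly, because a plate on which everything struggles says little about transport.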